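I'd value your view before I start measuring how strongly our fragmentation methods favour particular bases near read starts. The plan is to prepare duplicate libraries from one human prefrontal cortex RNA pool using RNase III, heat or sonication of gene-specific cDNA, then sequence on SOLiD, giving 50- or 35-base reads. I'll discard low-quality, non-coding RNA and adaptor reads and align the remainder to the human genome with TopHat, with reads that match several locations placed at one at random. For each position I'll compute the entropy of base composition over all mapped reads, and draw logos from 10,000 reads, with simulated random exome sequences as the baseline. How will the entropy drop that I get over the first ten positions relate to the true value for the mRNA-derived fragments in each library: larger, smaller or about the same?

Consider what one message goes through. RNase III cuts it where structure and sequence suit the enzyme, heat breaks it less selectively, or it is copied and sheared as cDNA. Once an adaptor is attached, its first ten bases are fixed through subsequent waits and transfers. Ligation can favour certain ends, but that preference is already part of the library you want to describe.

Could it lose its identity at alignment? A fragment matching several loci may be given the wrong address, but those loci have nearly identical sequences, so it contributes essentially the same bases, once. Distortion would require many reads to acquire systematically different starts, which random placement won't cause. Filtering would likewise have to remove many fragments according to their opening bases, whereas poor quality and splice junctions are largely unrelated to those bases.

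Your entropy drop should therefore be about the same as the true value in each library. Keep the multiply mapped reads, and orient every read from its sequenced start. When comparing methods, remember that the value describes the whole preparation, including ligation and, for the gene-specific cDNA, its restricted targets and primer-defined ends.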